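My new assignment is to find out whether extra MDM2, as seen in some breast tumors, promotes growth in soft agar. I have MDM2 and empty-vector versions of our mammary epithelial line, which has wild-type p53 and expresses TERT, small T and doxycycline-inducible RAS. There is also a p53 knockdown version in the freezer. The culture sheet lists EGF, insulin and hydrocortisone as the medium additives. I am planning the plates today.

MDM2 inhibits p53, so I can only expect a signal if p53 is holding the vector cells back. Constant access to these additives can let such cells make colonies anyway, and MDM2 would then appear inert.

I will therefore delay all three additives until day 3. Uninduced cells get an additive-free wash and go into 0.35% agar above a 0.6% base. Base, top and overlay all contain doxycycline but no additives. From day 3, I feed equal volumes of complete medium with fresh doxycycline every two to three days, counting at roughly three weeks.

Support for this timing is narrow, coming from p53 knockdown with tamoxifen-activated RAS. I should first thaw the knockdown line and compare it with vector under delayed and continuous feeding, with and without doxycycline. I also need to check induction and survival on plastic without additives. Crowded vector wells would send me looking for stray growth factors and lengthening the delay. If nothing grows, I will check viability and shorten it. Any MDM2 effect gets reported as following transient deprivation.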